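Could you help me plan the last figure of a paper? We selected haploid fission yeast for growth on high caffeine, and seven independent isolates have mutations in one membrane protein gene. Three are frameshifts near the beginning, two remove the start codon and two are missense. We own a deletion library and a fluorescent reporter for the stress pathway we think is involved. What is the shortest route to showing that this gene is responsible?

Edit your own mutations into the unselected parent. If you can afford only one round of strain construction, spend it there. Frameshifts and lost starts do not guarantee that all function is gone, so the library deletion could be caffeine sensitive even if your alleles cause resistance. It could also activate your reporter exactly as they do, which would hide the difference.

1. Pick a frameshift, a start loss and a missense allele. Make each precise change at the native locus, preserving the surrounding sequence. Give the wild-type control any marker you use.
2. Spot tenfold dilutions of the parent, edited strains and original isolates on your exact caffeine medium and without caffeine. Include the deletion as a comparator.
3. Call an allele sufficient when it reproduces its isolate's growth. Describe it as equivalent to deletion only if those two also agree on caffeine.
4. Backcross the isolates as an independent check. Two resistant spores per tetrad point to one locus. If an edited strain falls short, use the progeny to find the other contributors.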